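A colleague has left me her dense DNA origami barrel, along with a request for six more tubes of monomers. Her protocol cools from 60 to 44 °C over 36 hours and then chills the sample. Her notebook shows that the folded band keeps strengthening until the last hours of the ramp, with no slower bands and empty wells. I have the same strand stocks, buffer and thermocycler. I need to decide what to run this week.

Most people would simply load her saved program, and that is my inclination too. I'll just check that the length is earning something.

Long ramps become a problem when folding ends early. Many origami, even complicated ones, are done within a few hours, and the remaining warm time seems mostly to turn good monomers into multimers. I would suspect that if the leading band stopped improving while slower bands and material in the wells built up. I would then map the window by light scattering, keep only those steps and cool quickly.

Her record shows that this barrel is still folding almost until the program ends, and the sample is chilled straight afterwards. There is no long stretch in which a finished batch sits warm, and there are no multimers to get rid of. Cutting the ramp short would probably just leave barrels unfinished.

Since my materials match hers, I'll run all six tubes on the 36-hour program unchanged. Afterwards I'll do the routine agarose gel and image some particles from the leading band.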